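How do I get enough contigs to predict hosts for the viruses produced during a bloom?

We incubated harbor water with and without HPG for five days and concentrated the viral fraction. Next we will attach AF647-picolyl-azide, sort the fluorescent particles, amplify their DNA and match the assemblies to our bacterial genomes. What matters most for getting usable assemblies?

Your assemblies depend on what the sorter detects, and the usual 30-minute click can leave virions buried in noise. Start with six hours, dark and tightly capped at room temperature, using argon-bubbled solutions. Use just 0.1 µM dye with 0.5 mM CuSO₄, 2.5 mM THPTA and 25 mM each of sodium ascorbate and aminoguanidine. This can brighten particles and reduce background while keeping DNA amplifiable. Gate against identically treated no-HPG material. Six hours is not a proven optimum, so check it against a 30-minute aliquot.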